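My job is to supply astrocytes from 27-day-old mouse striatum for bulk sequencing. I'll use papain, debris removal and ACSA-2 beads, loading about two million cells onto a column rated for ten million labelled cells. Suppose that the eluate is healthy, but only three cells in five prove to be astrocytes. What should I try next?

Overloading is the obvious suspect, but I'll be well below capacity.

I am, though, trusting one binder to recognise one population. If something else shares its target, repeating the capture just collects both again. Sensors for the signalling protein Gs pose a similar problem: they also respond to Gq/11 activity, which has to be blocked separately.

My second population is likely to be O4-positive oligodendroglia. They can make up a third of such eluates, probably because some carry the ACSA-2 antigen, and their transcripts would pass as astrocytic.

So I'll stain for O4, and put a depletion ahead of the next selection. That means anti-O4 beads for 15 cold minutes, a wash, and an MS column, saving the flow-through and washes. ACSA-2 beads go in only after that. The rough expectation, from sparse evidence, is a rise from 60% to 85% astrocytes, with about 6% O4-positive cells left.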